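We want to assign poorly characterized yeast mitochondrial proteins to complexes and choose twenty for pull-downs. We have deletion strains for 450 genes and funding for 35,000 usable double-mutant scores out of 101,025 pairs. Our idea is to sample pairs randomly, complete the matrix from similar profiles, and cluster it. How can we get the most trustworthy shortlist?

Your clusters depend on recognizing similar genes, so change the crosses first. Under scattering, shared partners fall with coverage squared, leaving about 450 × 0.35², or 55, and probably noisier matches. Instead, cross 83 randomly chosen genes against every gene, including one another. That costs 33,864 pairs and gives all genes a common reference. Spend the remainder on random non-panel pairs, used only to test predictions before clustering. Findings on this design vary, so first compare both layouts by repeatedly masking a similar dense map, if available.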